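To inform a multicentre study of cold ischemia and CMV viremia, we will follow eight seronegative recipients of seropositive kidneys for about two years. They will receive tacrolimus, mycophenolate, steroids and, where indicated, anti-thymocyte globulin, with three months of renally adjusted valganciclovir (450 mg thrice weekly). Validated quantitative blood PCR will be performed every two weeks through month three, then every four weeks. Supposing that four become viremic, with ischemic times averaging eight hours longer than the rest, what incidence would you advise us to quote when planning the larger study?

Sampling drops to every four weeks just as valganciclovir stops, which is when these recipients are most likely to develop primary CMV infection. Could cases be missed? An episode would have to appear and clear between visits, or stay below the assay's limit throughout. In immunosuppressed patients without prior CMV immunity, viral load typically rises well above that limit and persists for weeks, often until treated. Monthly testing may date the onset late, but it should rarely misclassify a patient over two years. Any transient traces that it misses would matter little to a larger study using the same schedule.

I would quote a two-year cumulative incidence of detected viremia of 50%, stated as four of eight, with an exact 95% confidence interval of about 16% to 84%. That is plausible for this high-risk group after three months of prophylaxis. Use 50% as the central planning value, and check that recruitment remains adequate at a lower rate, such as 30%. The eight-hour difference in ischemic time is the hypothesis for the larger study to test.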